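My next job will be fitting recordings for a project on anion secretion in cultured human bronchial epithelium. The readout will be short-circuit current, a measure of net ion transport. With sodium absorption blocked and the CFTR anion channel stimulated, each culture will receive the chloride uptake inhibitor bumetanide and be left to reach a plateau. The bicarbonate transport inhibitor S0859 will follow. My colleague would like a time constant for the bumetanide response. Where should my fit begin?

The start of a fit needs special handling when a drug first pushes the current the opposite way. S0859 does that in human bronchial cultures, giving a little rise before the fall. If I were after its time constant, I'd time the rise with CFTR blocked and try fitting beyond it.

But the response I need belongs to bumetanide, and it will be complete before any S0859 enters the bath. However S0859 produces its rise, it can't affect an earlier part of the recording. Bumetanide itself causes no such transient in CFTR-blocked human bronchial cultures. Throwing away its early decline would only cost me the points that say most about the rate.

This is a routine decay, then. My model is I(t) = I∞ + A·exp(−t/τ), with I∞ as the bumetanide plateau, A as the size of the decaying part, and τ as the apparent time constant, which includes the drug reaching its target.

I'll fit from the end of mixing to just before the S0859 addition and send my colleague τ for each culture.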